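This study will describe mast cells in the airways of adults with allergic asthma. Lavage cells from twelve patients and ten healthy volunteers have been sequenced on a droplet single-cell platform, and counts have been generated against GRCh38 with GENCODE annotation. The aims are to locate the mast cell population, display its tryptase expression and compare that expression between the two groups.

Markers will be retrieved by their standard symbols. That practice needs extra care in imperfectly annotated species, where a gene may carry another gene's name. Horse tryptase, for example, appears as RET in at least one EquCab3.0 annotation, and is recovered by inspecting surprising mast cell markers and checking their encoded proteins. Our reads were counted against a curated human reference in which TPSAB1, TPSB2 and RET are correctly named, so that investigation is unnecessary.

1. After quality control and clustering, we will identify mast cells by joint expression of TPSAB1, TPSB2, MS4A2, HPGDS and GATA2.
2. We will draw feature and violin plots for both tryptase genes under their existing names.
3. We will sum raw mast cell counts within each donor and compare groups with edgeR, treating the donor as the unit of replication.
4. We will report the number of mast cells behind each donor's total, because estimates from very few cells are unstable.

Any RET counts will be read as the receptor tyrosine kinase, and gene symbols will pass unchanged into later analyses.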